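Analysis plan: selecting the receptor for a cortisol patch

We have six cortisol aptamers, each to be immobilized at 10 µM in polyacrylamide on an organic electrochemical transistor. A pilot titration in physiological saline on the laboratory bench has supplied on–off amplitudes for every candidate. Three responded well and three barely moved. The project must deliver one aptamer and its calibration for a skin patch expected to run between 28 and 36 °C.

All six candidates will be retested across temperatures before any is eliminated. An aptamer can keep binding while its signal disappears or inverts, probably because temperature changes the shape from which it refolds. Bench results therefore cannot settle patch performance. Nor will small Donnan potential estimates exclude a design, since neutral cortisol can evidently act through capacitance at this loading and salinity.

We will titrate three gels per candidate, with matched nonspecific DNA controls, at gel temperatures of 21, 25, 28, 32 and 36 °C. Each ascending addition will incubate for 15 minutes. The outcome is the signed difference R = ΔV − ΔV₀ between the amplitude and the stabilized blank at that temperature.

Responses clearly above controls will be fitted separately at each temperature to R = Rmax·c/(KD + c), with c the free cortisol and KD apparent. Nulls and reversals will prompt closer temperature spacing, and calorimetry will distinguish silent from lost binding.

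The winner must respond strongly with one polarity throughout 28–36 °C. Failing that, the patch will need a thermostat. Prior evidence is limited to one platform, so we assume no particular reversal temperature.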